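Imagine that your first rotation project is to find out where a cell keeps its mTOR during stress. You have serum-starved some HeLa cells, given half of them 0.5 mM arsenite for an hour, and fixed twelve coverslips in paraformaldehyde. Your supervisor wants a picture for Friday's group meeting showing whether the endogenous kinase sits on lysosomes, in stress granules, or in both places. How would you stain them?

Your biggest decision is at the freezer, where you should take out two mTOR antibodies. Cell Signaling 7C10 shows the lysosomal population, and Santa Cruz sc-1549-R shows the granule population. Pick only the first and you may announce on Friday that mTOR never enters granules. Pick only the second and you may announce that it abandons lysosomes.

Can you mix them? No, because both come from rabbits, and your secondary cannot tell them apart. Take two matching coverslips from each condition. Give one 7C10 with LAMP1, and give the other sc-1549-R with G3BP1. On each, outline the marker and divide the mean mTOR intensity inside by that in the neighbouring cytoplasm. Report those ratios separately, since brightness from different antibodies cannot tell you how the total is shared.

Now, some of you will say that one antibody should do if it passes a knockdown. But knockdown only tests the signal you can see. Do run it for both, though. The evidence for their preferences is qualitative, and cross-reactivity, particularly in granules, has not been ruled out.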